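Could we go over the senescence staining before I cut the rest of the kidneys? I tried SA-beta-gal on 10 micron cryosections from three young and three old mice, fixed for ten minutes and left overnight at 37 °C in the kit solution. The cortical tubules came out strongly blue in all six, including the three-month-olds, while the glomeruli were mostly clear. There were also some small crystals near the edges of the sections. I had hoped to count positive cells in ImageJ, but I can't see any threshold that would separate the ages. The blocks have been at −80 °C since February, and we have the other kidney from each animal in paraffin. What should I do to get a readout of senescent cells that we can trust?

I'd hold off cutting and move the main readout to the paraffin kidneys. Proximal tubules are rich in lysosomal beta-galactosidase at any age, so your blue is most likely normal activity, and no threshold will rescue it.

Stain for p21 with a knockout-validated antibody, alongside Ki67 and either gamma-H2AX or lamin B1. Count p21-positive, Ki67-negative cells with damage foci or lamin B1 loss as a fraction of nuclei, blinded, in 10 to 20 cortical fields per mouse. Include injured or irradiated tissue as a positive control. Mouse p16 antibodies are unreliable, so confirm with RNAscope or p16-specific qPCR on the frozen tissue. Three mice per age will show only a large difference.

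SA-beta-gal deserves one small retry, because acidic solution or overstaining could be contributing. Check that the final mix is pH 6.0 and use an incubator without CO2, which lowers the pH. Run one young and one old kidney together, stopping at 2, 4 and 8 hours. If the young tubules stay pale while the old turn blue, use percentage blue cortical area as supporting evidence. If they develop together, drop it. Frozen storage reduces activity, so it doesn't explain the excess blue.

The crystals are probably X-gal precipitating as the edges dry. Warm and filter the solution, then stain in a sealed humid box.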